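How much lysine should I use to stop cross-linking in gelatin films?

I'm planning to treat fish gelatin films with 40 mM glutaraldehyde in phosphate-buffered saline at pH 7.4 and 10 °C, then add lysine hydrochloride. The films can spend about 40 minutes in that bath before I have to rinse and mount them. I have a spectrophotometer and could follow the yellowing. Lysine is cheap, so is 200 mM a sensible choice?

Best answer: Run a dose series before committing, since extra lysine hydrochloride brings extra salt. In protein-free 15 mM phosphate with 15 mM glutaraldehyde at pH 7.0 and 25 °C, that salt slows yellowing enough that 200 mM is slower than 20 mM, with the peak near 50 mM. That order isn't established for films or for your colder, saltier, more concentrated bath.

Prepare clear tubes without gelatin, using your own buffer, glutaraldehyde level and temperature. Add lysine hydrochloride, adjusted to your pH, at 20, 50, 100 and 200 mM. Include 50 mM plus an extra 150 mM NaCl, which matches the top dose for chloride. If that tube lags plain 50 mM, salt is slowing your color too.

Track baseline-corrected absorbance at 437 nm for the first hour. Divide each value by the 24-hour absorbance common to the high doses, taking that as full conversion. Don't rank by next-day darkness, because a slow tube can catch up. Use whichever dose has the highest fraction at your 40-minute limit.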